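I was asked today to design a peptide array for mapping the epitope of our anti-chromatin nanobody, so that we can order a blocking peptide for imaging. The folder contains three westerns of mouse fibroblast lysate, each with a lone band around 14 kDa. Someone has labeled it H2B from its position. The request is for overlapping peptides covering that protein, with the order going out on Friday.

The whole order depends on H2B being sufficient, and band position cannot tell me that. H2A runs almost on top of it, and the two can apparently pair up again on a membrane. If the nanobody needs that dimer, I could buy an entire array and see nothing. I know of only one such nanobody, but checking costs one gel.

I'll repeat the original blot conditions with lysate, each core histone separately, H2A plus H2B, H3 plus H4, and all four. Mixtures will be equimolar, with about 1 µg of each histone whether alone or combined, and single partners will sit in nonadjacent lanes.

If H2B reacts alone, peptides are worth trying. If it needs H2A, I'll soak separately blotted histones in partner or buffer, wash, and look for restored binding. I'll also compare singles, complexes and nucleosomes by ELISA, including an irrelevant nanobody and antibody checks of coating.

Should those agree, I'll propose assembled dimer as the blocker and map by mutating it, since I still won't know whether both chains are contacted.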